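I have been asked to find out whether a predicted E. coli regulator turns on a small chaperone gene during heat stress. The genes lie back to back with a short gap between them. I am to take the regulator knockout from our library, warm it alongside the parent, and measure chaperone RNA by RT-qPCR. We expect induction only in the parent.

I should map the deletion before extracting any RNA. With the genes this close, the cassette may have replaced the chaperone's promoter and opening codons along with the regulator. That would very likely inactivate the chaperone gene, giving me the flat signal we expect whether or not the regulator matters. Extra cultures would only repeat it.

I can get the endpoints by aligning the homology arms of the library primers to the parent genome. Then I need to read both strands for the chaperone's coding sequence, promoter, ribosome binding site and regulator binding sites. If the neighbors are untouched, the original comparison stands, with an unrelated knockout as the cassette control.

An overlap would mean recording the strain as a combined disruption. Could I just excise the cassette? No, the lost bases would still be lost. I would delete a smaller stretch inside the regulator, leave the gap between the genes alone, and sequence the junctions. The regulator on a plasmid should then rescue any induction defect caused by its absence.

Today I will look up the primers, and the heat shift will wait for the map.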